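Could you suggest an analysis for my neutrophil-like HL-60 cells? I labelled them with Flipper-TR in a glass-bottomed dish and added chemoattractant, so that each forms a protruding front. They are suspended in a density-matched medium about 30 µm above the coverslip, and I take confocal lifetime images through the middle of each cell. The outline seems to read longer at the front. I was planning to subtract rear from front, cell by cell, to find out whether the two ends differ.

Your planned subtraction suits this experiment. Outline readings become misleading when a cell spreads on glass and is imaged at its base. Attached membrane then reads about 0.25 ns below free membrane, and the slice picks up both at the perimeter, giving a narrow high band regardless of protrusion. Your cells are suspended well above the coverslip, so both ends are free membrane and there is no adhesion offset to remove.

1. Mark front and rear from cell shape and movement before viewing the lifetime map.
2. Draw a thin mask along the plasma membrane at each end, avoiding labelled vesicles.
3. Pool the photons in each mask and fit both decays with identical settings.
4. Calculate τ(front) − τ(rear) for each cell, then report the mean and its confidence interval across independent preparations.

Keep the outline pixels, since they are your signal. A positive difference indicates tighter lipid packing at the front, consistent with higher tension. Composition can contribute too, so quoting an actual tension would require calibration in these cells.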